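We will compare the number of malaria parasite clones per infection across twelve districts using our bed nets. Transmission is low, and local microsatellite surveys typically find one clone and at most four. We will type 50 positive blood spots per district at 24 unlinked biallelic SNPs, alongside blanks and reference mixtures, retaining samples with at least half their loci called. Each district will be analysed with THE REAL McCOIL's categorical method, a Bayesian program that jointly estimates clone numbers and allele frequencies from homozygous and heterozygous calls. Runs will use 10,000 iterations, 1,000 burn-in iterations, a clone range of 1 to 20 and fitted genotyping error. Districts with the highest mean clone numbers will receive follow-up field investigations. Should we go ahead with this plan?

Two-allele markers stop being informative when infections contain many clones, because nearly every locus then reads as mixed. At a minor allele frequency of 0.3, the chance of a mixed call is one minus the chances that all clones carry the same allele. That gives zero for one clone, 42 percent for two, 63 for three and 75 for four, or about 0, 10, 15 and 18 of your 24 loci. The panel therefore suits your infections. But why allow twenty clones when local surveys find at most four? You are ranking means, so rare large errors matter. One single-clone sample scored as nineteen would add 0.36 to a district of fifty, enough to redirect a field team.

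On paper, a sample without mixed calls should rule out such a value, and nothing in your set-up would predict otherwise. Yet tests of this program have found that, at low transmission, a generous ceiling occasionally gives very high estimates to entirely homozygous samples. Those with many missing or minor-allele calls are most vulnerable, and your filter admits samples missing half their loci. The cause is unsettled, and the evidence rests on simulation.

Go ahead with the typing, but cap clone numbers at four and start the chains within that range. Before ranking districts, rerun with a higher cap and trust any increased estimate only if its heterozygous calls support it. I am fairly confident this is safer, though I cannot say how many districts would otherwise be affected.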